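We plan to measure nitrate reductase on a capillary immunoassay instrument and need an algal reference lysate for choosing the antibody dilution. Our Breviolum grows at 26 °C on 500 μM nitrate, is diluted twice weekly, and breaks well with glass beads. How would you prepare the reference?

Your reference has to be rich in a protein, and all you know is that the cells use it. Cells in settled conditions may manage with very little of an enzyme, accumulating it only when supply changes. That is probably why Breviolum maintained on nitrate gives faint or absent nitrate reductase bands on westerns. I suspect your instrument would struggle too, and you could reject a good antibody.

A blank from such cells shows neither assay failure nor absent assimilation, so make the reference from induced cells. Move three growing cultures into nitrogen-free medium for four days and sample the baseline. Add 500 μM nitrate, without ammonium, under about 150 μmol photons per square metre per second. Harvest at three and six hours and extract promptly. Run these beside the baseline and purified plant enzyme, look for a rising peak, and titrate the antibody on the strongest lysate.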